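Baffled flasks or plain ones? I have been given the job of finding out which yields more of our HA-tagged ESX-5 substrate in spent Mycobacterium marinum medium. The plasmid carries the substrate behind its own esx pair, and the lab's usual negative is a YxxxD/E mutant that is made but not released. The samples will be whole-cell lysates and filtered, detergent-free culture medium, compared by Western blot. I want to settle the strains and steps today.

The main thing is to grow the intact construct and the motif mutant side by side in both kinds of flask, so that each medium sample has its own negative, handled identically.

The upstream esx pair does remind me of a problem. In M. marinum, a substrate of this kind can lose release through a motif mutation and still be extracted from the cells by Genapol. That is why a pair deletion is the default control for detergent extraction. But my samples are lysates and spent medium, and nothing is being washed off intact cells. Whether the retained mutant protein sits on the surface or partway through the envelope, it goes down with the pellet. Release is what I am measuring, and release is what this mutant lacks.

So the ordinary procedure will do.

1. I'll inoculate replicate baffled and plain flasks with each strain, using the same starting density, medium volume, temperature and shaking speed.
2. I'll harvest at a comparable growth stage and record the optical densities.
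3. I'll pellet the cells, filter the medium and precipitate its protein with TCA. After an acetone wash, the precipitate goes into sample buffer.
4. I'll lyse the pellets and load lysates and medium samples by equivalent amounts of cells.
5. I'll probe for HA, with the usual GroEL marker for lysis and PE_PGRS marker for secretion. The mutant should show HA in its lysate and none in its medium, and GroEL should stay with the cells.
6. I'll quantify unsaturated HA bands and convert them to signal per millilitre of culture, since yield is the question.

I will start precultures of the two existing strains today, keep the motif mutant as my negative, and recommend the flask that gives more released HA signal per millilitre.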